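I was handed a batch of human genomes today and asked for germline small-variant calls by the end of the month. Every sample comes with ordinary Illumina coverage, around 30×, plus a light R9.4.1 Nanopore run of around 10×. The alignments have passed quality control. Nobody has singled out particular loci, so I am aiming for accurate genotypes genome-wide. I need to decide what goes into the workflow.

My habit would be to feed in every read, but even a model trained for these depths can be misled by sparse Nanopore evidence in repeats. I could end up with three times the error, especially damaging indels. I'll therefore call from Illumina only.

I'd reconsider with short reads under about 15×, or with Nanopore approaching 30× and an interest in SNPs or duplications. Since others report mixed outcomes, I'll first try both workflows on a held-out truth genome at our coverage, comparing F1 for each variant type.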